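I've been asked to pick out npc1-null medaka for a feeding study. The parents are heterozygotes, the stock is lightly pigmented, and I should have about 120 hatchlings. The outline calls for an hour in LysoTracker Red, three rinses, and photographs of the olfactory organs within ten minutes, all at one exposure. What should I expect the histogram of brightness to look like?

Those photographs will mostly record how much dye got in, and healthy cells admit it too. If a defect chiefly slows the loss of a marker, affected and unaffected animals start out nearly level. The gap needs time to open.

I know that npc1 zebrafish behave this way at 3 days post-fertilization. Mutants are barely brighter when freshly stained, but after about two hours in clean water their olfactory placodes still glow while those of siblings have faded. Enlarged lysosomal compartments are the presumed reason.

So I suspect I'd get one broad hump, with mutants mixed into its upper side. Taking the top thirty would put normal fish in my mutant tank and make any feeding defect look milder. That's only a suspicion, since both species and stage differ.

I'll test sorting by retention before committing the batch. I'll stain a pilot group and known wild types at 1 µM for an hour, rinse, and hold them in the dark in dye-free medium. I'll photograph each fish at one, two and three hours, then genotype bright and dim alike. If the method transfers, about a quarter should stay bright after the wild types fade. I'll use the interval at which my picks are nearly all mutants and few mutants are left behind.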